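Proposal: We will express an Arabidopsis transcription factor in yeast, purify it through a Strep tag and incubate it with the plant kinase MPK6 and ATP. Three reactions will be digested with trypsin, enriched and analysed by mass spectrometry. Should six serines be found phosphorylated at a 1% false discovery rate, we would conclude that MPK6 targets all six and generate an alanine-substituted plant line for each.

Review: The inference credits one step with everything found at the end, although the material has a history before that step. An endpoint measurement adds together all sources of a mark, and enrichment can make minor ones conspicuous. The false discovery rate limits misidentification and cannot separate those sources.

Even bacterially expressed α-synuclein, often presumed free of phosphate, can give intermittent phosphosites without added kinase, possibly from its host, contaminating enzymes or carryover. Results vary by laboratory, and I cannot say how this transcription factor will behave. However, yeast has many protein kinases, including MAP kinases, so there is good reason to check. The six serines could overstate what MPK6 does, and months might go into plant lines that test the wrong residues.

Please add at least three incubations of the same substrate batch with ATP and no MPK6, since one could miss a site that appears irregularly. Carry them through identical digestion, enrichment and analysis, ahead of the kinase samples. Extract each phosphopeptide's peak area in all runs and normalise to a standard added before digestion. A serine already seen in controls may still be a target, but only if MPK6 increases it beyond the replicate scatter. Make lines only for sites showing a reproducible rise.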